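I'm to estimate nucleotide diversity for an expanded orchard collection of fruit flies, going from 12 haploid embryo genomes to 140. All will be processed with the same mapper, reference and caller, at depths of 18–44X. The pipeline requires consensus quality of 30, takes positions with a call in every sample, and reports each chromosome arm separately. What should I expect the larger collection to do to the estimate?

Software differences between old and new samples would be the obvious concern, but everything goes through one pipeline.

What catches my attention is an entry requirement that gets harsher as the collection grows. If failing it is connected to what I'm measuring, I'll be left with an increasingly peculiar remnant. I remember that mouse gut cultured overnight drops its villi, the little projections lining it, into the dish. They can take the entire detectable response to a stimulus with them, while the leftover wall passes its RNA checks.

My villi are the variable positions, since those fail most often, and each will now have 140 chances to fail. More flies ought merely to sharpen the estimate, but I expect this one to fall, with most variation excluded and the rest of the sequence leaning toward the reference. I might wrongly decide that the original twelve overstated diversity. A weak depth trend wouldn't clear the result, because the filter itself weakens that trend.

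I'll drop the every-sample requirement and choose genomes by depth. After masking each separately, I'll divide pairwise differences by all sites called in both genomes. Then I'll plot depth against distance to the reference and to a fixed panel, and set my minimum where the curves flatten, possibly about 25X. Genomes above it will give the orchard estimate. Any below it will enter only comparisons with equally shallow genomes over the same regions.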